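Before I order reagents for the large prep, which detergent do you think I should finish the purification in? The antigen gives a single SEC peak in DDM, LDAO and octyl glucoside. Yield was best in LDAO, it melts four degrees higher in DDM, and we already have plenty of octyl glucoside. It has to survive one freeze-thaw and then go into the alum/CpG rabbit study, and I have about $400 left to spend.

I would finish in DDM. Your antigen is most stable in it, and its low CMC means little detergent reaches the rabbits. LDAO is harsher and may precipitate unbound CpG even at pH 7, while octyl glucoside needs roughly 1%.

1. Extract in LDAO to keep your yield.
2. Exchange on the affinity column with 15 to 20 volumes of 0.05% DDM, then run SEC in 0.02% in phosphate-free buffer. One or two grams should suffice and fit your budget.
3. Concentrate sparingly, since DDM micelles accumulate too.
4. Flash-freeze a test aliquot, thaw it and repeat SEC, adding 5 to 10% sucrose if it aggregates. Check alum adsorption with the same material.
5. Residual LDAO doesn't always remove CpG, so check: refrigerate antigen plus CpG overnight without alum, spin, and compare antigen-blanked A260 with detergent-free CpG. If it reads low, extend the wash.

If a pilot exchange loses too much protein, use DDM throughout and accept the lower yield.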